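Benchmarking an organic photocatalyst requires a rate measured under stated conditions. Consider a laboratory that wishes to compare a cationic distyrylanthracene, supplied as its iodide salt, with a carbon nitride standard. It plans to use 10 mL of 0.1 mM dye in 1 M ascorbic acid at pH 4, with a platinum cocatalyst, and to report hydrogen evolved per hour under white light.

The benchmark must be measured on the aggregated dye, because that is the catalyst. Although 1 M ascorbic acid might seem sufficient to force an organic salt out of solution, this one remains dissolved at 0.1 mM and evolves no detectable hydrogen. A zero obtained in this way says nothing about how its aggregates compare with the standard.

Assembly is induced by including 250 µL of 1 M sodium iodide in the final 10 mL, for a concentration of 25 mM. The mixture then fluoresces much more strongly, and the dye bleaches less. With about 8 µM platinum present as 3 nm particles, the vessel is purged with nitrogen and stirred under white light at 100 mW/cm².

The aggregates should be formed rapidly. Annealing at 95 °C followed by overnight cooling reduces hydrogen output by about a factor of ten. The iodide dose is a working value that may leave room for improvement, and it belongs in the reported conditions.

For this comparison, the laboratory should report the rate of the salted, unannealed suspension.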